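A phage biologist naturally assumes that a bacterium yielding no plaques, the clear holes in a bacterial lawn, is not a host. But plaques require repeated rounds of spread through agar, and some phages multiply without achieving that.

A virologist may similarly count foamy virus infections with a reporter switched on by the viral protein Tas. Most infected cells can stay dark, probably because their viral genomes are silent or defective. Each count omits real cases that fall at an additional hurdle.

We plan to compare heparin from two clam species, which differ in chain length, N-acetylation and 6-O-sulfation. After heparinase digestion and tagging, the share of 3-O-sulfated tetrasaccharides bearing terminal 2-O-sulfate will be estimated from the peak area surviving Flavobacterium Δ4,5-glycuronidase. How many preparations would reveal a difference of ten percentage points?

This estimate also sets an additional hurdle, and whatever falls there will fall in every replicate. A free 2-OH, like an infection, counts only if something follows, with cleavage standing in for plaques or reporter light. Sulfation may therefore be overstated, and unequally in the two species.

Bovine tetrasaccharides of this class often survive without terminal 2-O-sulfate, probably partly because the enzyme favours neighbouring 6-O-sulfation. Survival is therefore no proof, and the clam material needs a pilot before any sample size is chosen.

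Treat tagged digests with Δ4,5 2-O-sulfatase alone, beside untreated aliquots, and identify peaks converted to products 79.96 Da lighter with different retention. Check that their untagged counterparts absorb maximally about 2 nm below free 2-OH references, near 232 nm. Sum the peaks passing both tests, and calculate replication from how that share varies between preparations.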